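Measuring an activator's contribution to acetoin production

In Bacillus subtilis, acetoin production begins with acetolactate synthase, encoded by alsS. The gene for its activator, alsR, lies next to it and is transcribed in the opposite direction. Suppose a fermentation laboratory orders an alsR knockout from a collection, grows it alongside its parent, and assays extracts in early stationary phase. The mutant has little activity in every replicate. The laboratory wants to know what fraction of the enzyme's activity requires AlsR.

First establish which DNA the mutant has lost. Collection deletions follow the gene boundaries assumed at construction, and they can extend into a neighbor. If this one took the promoter or start of alsS, dependence could look complete even if AlsR contributed nothing. Every replicate would carry the same defect.

1. Locate the homology arms of the construction primers or fragments in the parent genome. Everything between the arms was replaced. If there are no records, sequence both cassette junctions.

2. Compare that interval with the current annotation on both strands, including coding sequences, ribosome binding sites, promoters and regulator binding sites. If alsS and its control region are intact, keep the strain and go to step 5.

3. If either is damaged, report a combined disruption that cannot measure regulation. Excising the cassette will not return the lost DNA.

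4. Build a narrower deletion within alsR, sparing the intergenic region, and sequence its junctions. Where control elements are poorly defined, begin one version just after the start codon and another farther inside. Agreement supports regulation, while disagreement suggests a local effect or residual AlsR function.

5. Assay the clean mutant with the parent and an alsS knockout. Include knockouts of co-regulated genes to assess their contributions, and an unrelated knockout with the same cassette to control for the marker.

6. Calculate the dependent fraction as (parent − clean alsR knockout) / (parent − alsS knockout). This assumes that other enzymes contribute equally in all strains. Otherwise, measure the regulator mutant's background separately in a double mutant.

7. Supply alsR alone on a plasmid. It should rescue a clean deletion but cannot repair alsS.

The last two steps rest on general genetic reasoning. How often such overlaps occur and how much they bias activity are uncertain, and a damaged strain may still give the right qualitative answer. Assaying the original beside the rebuilt strain shows the bias at your locus.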